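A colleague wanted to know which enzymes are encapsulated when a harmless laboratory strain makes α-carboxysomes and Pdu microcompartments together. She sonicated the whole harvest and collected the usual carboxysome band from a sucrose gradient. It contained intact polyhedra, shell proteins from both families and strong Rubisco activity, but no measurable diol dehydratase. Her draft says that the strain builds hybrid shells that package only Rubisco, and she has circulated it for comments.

That conclusion would mistake an enzyme missing from one preparation for an enzyme that the cells never packaged. Carboxysome purification can leave loaded Pdu compartments behind, even though their dimensions are similar. The Pdu shell signal does not settle the matter, because shell proteins cross between compartments much more readily than cargo does.

She should regrow the strain and divide the unlysed cells. One portion goes through her existing procedure. The other needs the unmodified Pdu procedure, with 50 minutes of gentle lysis using lysozyme and B-PER II in high-salt propanediol buffer. After clearing at 12,000 × g for 10 minutes, she should collect particles at 20,000 × g for 20 minutes, then wash, resuspend and clear them.

Each product needs both enzyme assays, both shell blots and electron microscopy. Dehydratase in intact particles from the second portion would overturn her draft. If it remains absent, she should search the lysate and discards.

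Selectivity may vary by host, so single-operon controls belong in both procedures. Any claim about cargo segregation also requires two-colour imaging in cells.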